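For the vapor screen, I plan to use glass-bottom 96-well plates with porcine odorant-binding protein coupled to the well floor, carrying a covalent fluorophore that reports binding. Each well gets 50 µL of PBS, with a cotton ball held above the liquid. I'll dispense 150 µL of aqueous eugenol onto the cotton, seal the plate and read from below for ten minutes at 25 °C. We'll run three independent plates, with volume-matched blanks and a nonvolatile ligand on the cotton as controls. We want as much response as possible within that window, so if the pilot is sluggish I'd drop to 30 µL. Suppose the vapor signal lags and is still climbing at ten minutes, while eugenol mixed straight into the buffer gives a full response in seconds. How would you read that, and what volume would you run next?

A full response within seconds of mixing tells you that the protein and fluorophore work and that binding is fast at that concentration. The vapor lag therefore points to delivery. Eugenol has to leave the cotton, cross the air and diffuse through still buffer to the floor, and diffusion in water is roughly ten thousand times slower than in air.

In a standard well, 50 µL is about 1.5 mm deep, which gives a small molecule a diffusion time of around half an hour. A signal still climbing at ten minutes is just what I would expect. At 30 µL the depth is about 0.9 mm, and since the time scales with depth squared, it falls to roughly ten minutes. You lose no sensor by removing buffer, because the protein is attached to the glass. Slow release from cotton or uptake by plastic could also contribute, so the speedup may be less than that nearly threefold estimate.

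The gain won't continue indefinitely as you remove liquid. The meniscus draws buffer toward the walls, and eventually the center of the floor can become exposed, damaging the protein and changing the fluorescence right where you read. I would expect 30 µL to cover an already wetted, protein-coated floor, but I would be much less comfortable at 15 or 20 µL.

Evaporation shouldn't undo that margin. The well is sealed at 25 °C with 150 µL of water on the cotton, and saturating such a small headspace takes only a few nanoliters. Your volume-matched blanks account for the optical effect of a lower meniscus, and the nonvolatile ligand would reveal dripping or wicking.

I would read the lag as slow transport, most likely through the buffer, and run 30 µL next as you propose. I am fairly confident you will get an earlier and larger response within the window. It may still be rising at ten minutes, which is fine for a screen read at a fixed time.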